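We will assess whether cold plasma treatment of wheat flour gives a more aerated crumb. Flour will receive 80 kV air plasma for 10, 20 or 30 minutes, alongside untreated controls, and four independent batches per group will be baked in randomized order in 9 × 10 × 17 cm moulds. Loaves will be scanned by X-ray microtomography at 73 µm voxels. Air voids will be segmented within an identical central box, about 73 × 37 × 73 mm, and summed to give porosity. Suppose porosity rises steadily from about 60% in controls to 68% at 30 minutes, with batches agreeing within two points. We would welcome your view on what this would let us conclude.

Let's follow the flour. During treatment, its proteins meet ozone and other reactive species, which can oxidize thiols and promote disulfide links. The short-lived species disappear during the wait before mixing, but the covalent changes largely remain. We then add water and yeast, and the modified gluten stretches around growing bubbles until baking sets the structure. What reaches the scanner is thus a lasting consequence of treatment.

Could the flour simply have dried during those minutes? We might lose a little moisture, which would stiffen dough made with a fixed amount of water. But going from 60% to 68% porosity reduces the solid fraction from 40% to 32%, implying about 25% more crumb volume per unit of solid. A small moisture loss is unlikely to deliver that, and recording flour moisture would show its size. Randomized baking also makes differences in proofing or oven conditions an unlikely source of a steady dose trend.

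Next we follow the crumb into the scanner. At 73 µm, we miss the smallest pores and blur the thinnest walls, so coarser bubbles could register as more air even at unchanged density. To explain everything, that would have to reclassify eight percent of the entire box. We should expect some bias in absolute porosity, but the larger, well-resolved cells hold most of the air, so a differential error that large is unlikely with consistent segmentation. The box fits within the mould and samples a large volume, and weighing a known volume of crumb would provide an easy cross-check.

We could conclude that plasma treatment gives a more aerated central crumb in this recipe, increasing with exposure to about eight percentage points at 30 minutes, well beyond batch variation. Improved gas retention by oxidized gluten is a plausible explanation, although porosity alone does not establish that mechanism or tell us whether the crumb is finer or better to eat.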